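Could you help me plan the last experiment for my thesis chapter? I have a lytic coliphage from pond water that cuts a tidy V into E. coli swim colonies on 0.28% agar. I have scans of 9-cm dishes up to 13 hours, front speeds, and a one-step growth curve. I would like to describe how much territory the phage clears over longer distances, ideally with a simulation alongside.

Most people would extrapolate the V, which can greatly overestimate clearing. Attractant left where cells died pulls the flanks together, so the V may close into a thin traveling infection beyond your dish's rim.

Your priority is therefore more room. Passage leading-edge cells until their speed stabilizes, since faster mutants distort fronts. Inoculate a 24-cm plate near a corner, spot phage 2 cm ahead, cover with mineral oil, and scan for 48 hours. Try several doses, because phages differ greatly in how many particles transport requires. Subtract successive scans to distinguish the front from later lysis. Claim stability only once the gap stops changing and the infection moves at front speed.

For the simulation, use reaction-diffusion-advection equations with nutrient R separate from attractant. Estimate the latent period's coefficient of variation, CV, and use about 1/CV² sequential infection stages. Merged fields or one exponential stage would misleadingly preserve your V. Let infected cells swim and consume without dividing. Use lysis rate ηf and burst size 1+βf, where f = R/(R+K) and K is the growth half-saturation constant. Fit chemotactic strength and bacterial diffusion to front speed, then predict another geometry without refitting.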